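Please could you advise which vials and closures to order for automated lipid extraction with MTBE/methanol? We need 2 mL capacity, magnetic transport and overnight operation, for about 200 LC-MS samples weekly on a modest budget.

I'd order standard 2 mL, 12 × 32 mm borosilicate vials with 9 mm magnetic screw caps and plain PTFE discs with no backing, starting with a trial pack. Ordinary PTFE/silicone septa reseal better, but piercing fractures the PTFE, and vortexed MTBE then extracts siloxanes that can suppress lipid signals and dominate MS/MS. Order a conical side-port needle (point style 5) too, since blunt needles can core the discs and clog the syringe. Ask your robot's supplier to confirm that the caps and needle suit it. You may need to buy the discs separately and fit them yourself.

The catch is that PTFE doesn't reseal, and MTBE evaporates quickly. If you can, add the solvents before capping, so that the robot mixes a sealed vial and pierces it only to collect. Add internal standards at the start, keep the total volume to about 1.6 mL or less for mixing, and cool the trays to about 4 °C. Extracts that will be dried down can tolerate some evaporation, but those injected directly should be run promptly or recapped.

If the robot must add solvent through the cap before vortexing, stay with the discs and schedule each vial to finish soon after its first puncture. If finished extracts must hold their volume all night, trial bonded PTFE/silicone septa on the collection vials, keeping liquid off the cap, and accept them only if the blanks are clean. They're fine for ordinary injection vials. For extraction, avoid pre-slit septa, which expose silicone and lose MTBE, and rubber ones, which swell and leach. Magnetic crimp caps are often cheaper and seal well, but add labour at this throughput.

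Allow about 500 vials and caps a week, covering an extraction and a collection vial per sample, plus blanks and QCs. To save money, use clear glass unless your lipids are light sensitive, buy magnetic caps only for vials the robot moves, and reserve inserts for final volumes below about 300 µL.

Before buying in bulk, run six blanks and six pooled samples per closure through the full overnight program, including every puncture and vortex step. Check for dropped vials, leaks, debris, weight loss and peaks spaced 74 apart, which indicate silicone. Then order a few months' supply from the lot that passed.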